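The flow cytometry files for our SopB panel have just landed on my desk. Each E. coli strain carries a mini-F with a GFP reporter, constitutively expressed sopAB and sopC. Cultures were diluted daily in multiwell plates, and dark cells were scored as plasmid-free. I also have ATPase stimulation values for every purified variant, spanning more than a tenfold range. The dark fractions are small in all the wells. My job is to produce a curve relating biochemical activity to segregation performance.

What catches my eye is that sopAB and sopC share a plasmid. That can keep weak alleles looking healthy, and constitutive expression doesn't remove the problem. Counting more cells would only measure a compressed effect more precisely, whereas separate supply could widen it to hundreds of times wild type.

I'll request a GFP mini-F with sopC but no sop genes or killing system, plus each full operon on a pSC101 vector. Wild type and empty vector go through the cytometer first, and I'll adjust expression until wild type holds the reporter completely. Only the pSC101 vector gets antibiotic.

For bright fraction F and n generations, I'll use L = 1 − (Fₙ/F₀)^(1/n). I need early samples for fast losers, and some plating because GFP lingers after loss. My plot will show loss relative to wild type against wild-type activity over mutant activity, with the partition-free ceiling marked. Interpreting it requires comparable protein and copy levels, and intact DNA binding, SopA binding and self-association.

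I'll present both layouts and label the new curve as sensitized. Neither establishes a minimum activity in cells.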